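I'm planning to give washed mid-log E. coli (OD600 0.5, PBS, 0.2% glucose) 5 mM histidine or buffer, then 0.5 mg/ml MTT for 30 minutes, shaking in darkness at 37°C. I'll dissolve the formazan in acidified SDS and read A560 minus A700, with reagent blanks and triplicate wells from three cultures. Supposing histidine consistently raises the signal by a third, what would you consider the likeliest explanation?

My first reading would be that histidine makes the cells reduce more MTT during the assay. Thirty minutes in PBS without a complete growth medium won't give you a third more bacteria, so the gain would be in formazan per cell.

Could histidine be making the colour by itself? It would need to donate electrons to the tetrazolium, as ascorbate and thiols do. But histidine has no thiol, and its imidazole ring is a very poor reductant at neutral pH. Darkness removes light-driven chemistry, and any colour from histidine and MTT alone would appear in the matching reagent blank and be subtracted. Direct reduction is not a credible source of an increase that large.

So I would take the effect as cellular. Most likely, histidine increases the rate at which the glucose-fed bacteria pass reducing equivalents to MTT. The absorbance won't identify which step it affects, but you can reasonably report about a third more MTT-reducing activity from essentially the same number of cells.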